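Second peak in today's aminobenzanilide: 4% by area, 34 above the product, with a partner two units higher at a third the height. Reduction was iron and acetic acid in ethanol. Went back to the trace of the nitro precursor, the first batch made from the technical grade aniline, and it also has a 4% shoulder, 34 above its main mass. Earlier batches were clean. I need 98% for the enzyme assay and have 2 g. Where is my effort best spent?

Put your effort into cleaning up the 2 g, and leave the iron reduction alone. The extra 34 and the 3:1 isotope pattern mean one chlorine in place of hydrogen. Since it was already in the precursor, the source is almost certainly chloroaniline in the technical aniline. A GC-MS or LC-MS of that bottle should confirm it.

- Try recrystallizing 100 to 200 mg first. Dissolve it in minimal hot ethanol, add water until just cloudy, warm to clear and cool slowly. Run HPLC on both crystals and liquor. If the impurity at least halves, scale up and repeat as needed. Chloro analogues often cocrystallize, so move on if it barely changes.

- If your target has no halogen or other reducible group, convert the impurity into product by dechlorination. Try 100 mg with 10 to 20 mg of wet 10% Pd/C and five equivalents of ammonium formate in methanol at 50 to 60 °C, under nitrogen and vented. Follow the chlorinated ion by LC-MS, starting at 30 minutes. Filter through Celite, keeping the cake wet, then concentrate and partition between ethyl acetate and water. Use a thiol scavenger and recrystallize, because residual palladium can inhibit enzymes.

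- If you only need assay quantities, purify 50 to 100 mg by reversed-phase flash or prep HPLC. The chloro compound should elute later, and your analytical separation gives you a starting gradient. With an instrument free, this is the quickest route.

- If you need grams and cleanup disappoints, repeat the two steps with aniline of at least 99% purity, checked beforehand. Use that grade for future batches too.

Aim for 99% by area to give yourself a margin, since the two compounds may absorb differently, and check by NMR for retained solvent. The chloro analogue could also be the more potent inhibitor, so run any remaining material from an earlier clean batch alongside it in the first assay.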